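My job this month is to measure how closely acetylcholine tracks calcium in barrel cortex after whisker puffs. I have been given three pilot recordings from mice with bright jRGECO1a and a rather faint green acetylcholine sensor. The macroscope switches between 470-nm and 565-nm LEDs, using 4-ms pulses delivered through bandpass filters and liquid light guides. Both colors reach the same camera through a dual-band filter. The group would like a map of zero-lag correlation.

With bright red and faint green, I am tempted to worry only about red getting into green. But that correction uses the red frames as its reference, so I need to trust them first. Our 565-nm LED is probably phosphor-converted, which means an additional peak near 425 nm. If the bandpass transmits it, the green sensor will glow during red exposures, and the dual-band filter will accept that glow. Calcium responses would look smaller, and shared sensor and blood-flow fluctuations could brighten my whole map.

First I'll pull the full spectra for both LEDs and the out-of-band curves for their filters. Light guides give me no dichroic as a backstop.

Then comes the essential change, a 450-nm longpass on the 565-nm source. I have no dependable number for the leak, so I'll test an animal carrying only the green sensor, swapping the filter in and out. Any loss beyond its normal attenuation means I redo the pilots.

After that I'll image both purified proteins and a buffer blank at several powers and exposures. With E = power × exposure and R = E(off-peak)/E(on-peak), I'll fit blank-subtracted off-peak against on-peak fluorescence for each protein at each R. Those slopes give me C at our settings.

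Green into red should by then be negligible. Red into green will probably remain at several percent, since no longpass on the other LED can stop blue light from exciting jRGECO1a. I'll use F470(corrected) = F470 − C(red) × F565 ahead of ΔF/F. It costs noise and neglects hemoglobin absorption, but with our faint sensor it is likely worthwhile.

I'll also try neighboring values of C, looking for the negative zero-lag dip that warns of overcorrection. Some true correlation should survive, and a ligand-insensitive sensor can settle doubtful patches. Photoswitching of jRGECO1a is low on my list unless our blue pulses prove unusually intense.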